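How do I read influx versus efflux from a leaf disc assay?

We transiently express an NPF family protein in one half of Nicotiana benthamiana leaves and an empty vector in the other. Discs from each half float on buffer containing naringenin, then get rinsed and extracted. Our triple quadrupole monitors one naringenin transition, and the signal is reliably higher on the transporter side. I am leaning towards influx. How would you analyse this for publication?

I would first account for all the naringenin in each well. Leaf cells glycosylate flavonoids, and your acquisition method does not quantify the products. If they make up most of the tissue's content, an efflux protein can deplete them while the small free pool grows. Your present result therefore shows only that free naringenin is higher.

1. Collect full scans from fed and unfed control discs to identify derivatives and native background. A hexose adds 162.053 Da, or 162 at unit resolution, and there may be several isomers. If metabolism proves negligible, naringenin alone in discs and buffer is enough.
2. Otherwise, add transitions for the conjugates and calibrate them against a glycoside standard such as prunin, since the parent responds differently.
3. Repeat the incubation with matched tissue mass, buffer volume and infiltration treatment. Separate discs from buffer and freeze both immediately.
4. Extract the discs in acidified methanol, and quantify parent and conjugates in extract and buffer alike.
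5. Work in moles per well. Let C be the sum of all forms in the discs and M the sum in the buffer. Retention is C/(C + M).
6. Calculate recovery as (C + M)/moles added. Resolve any mismatch between treatments, since differential loss can imitate transport.
7. Compare the paired halves. Reduced retention with more in the buffer supports efflux, and increased retention with less in the buffer supports influx. A shifted free-to-conjugate ratio at constant retention suggests a change in metabolism or storage location.

For supporting evidence, compare the protein's enrichment in plasma membranes over microsomes with that of H⁺-ATPase. Weaker enrichment hints at an internal pool, which might route glycosides to sites of hydrolysis, though that explanation is unproven. If you can silence the gene in its native plant, losing a root exporter should reduce exudation and increase stored conjugates. Naming the transported form would take a cell-free system such as proteoliposomes.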